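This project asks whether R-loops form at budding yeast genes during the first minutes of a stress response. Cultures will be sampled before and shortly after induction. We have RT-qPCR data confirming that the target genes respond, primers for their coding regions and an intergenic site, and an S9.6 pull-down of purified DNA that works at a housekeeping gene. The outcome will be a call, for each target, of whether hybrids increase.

**Primary assay.** Calls will rest on R-ChIP, the crosslinked immunoprecipitation of tagged RNase H1. The S9.6 pull-down (DRIP) can miss newly induced hybrids, probably because they fall apart during unfixed extraction. A negative DRIP result will therefore be scored as inconclusive, however well the housekeeping control performs.

**Samples.** Cells carrying FLAG-tagged RNase H1 or empty vector, each induced and uninduced, will receive 1% formaldehyde for 10 minutes at culture temperature, before any centrifugation. After quenching, lysis and sonication, we will reserve 2% as input, immunoprecipitate with anti-FLAG, reverse the crosslinks and run qPCR.

**Decision rule.** Percent input will be estimated as 2 × 2^(Ct_input − Ct_IP). A positive call requires the induced signal to exceed the uninduced sample, the intergenic site and the induced empty vector, which measures background from heavy transcription. We will not normalize to housekeeping genes, since stress can repress them.

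**Limitations.** Occupancy is indirect evidence, and excess active enzyme may remove some hybrids. The advantage over DRIP has narrow support, so we will run both assays on matched cultures.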